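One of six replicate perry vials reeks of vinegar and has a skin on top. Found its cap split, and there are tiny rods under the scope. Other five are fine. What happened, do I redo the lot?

No, keep the other five. Almost certainly the split cap let in air, and acetic acid bacteria grew as a skin and oxidised the ethanol to vinegar. Film yeasts also make skins, but tiny rods point to bacteria.

1. Photograph the vial, record it as excluded for cap failure and contamination, then autoclave it. Avoid opening it near the others.
2. Inspect the remaining caps and look for a faint film or ring at the liquid line. Replace doubtful closures, making sure CO2 can still escape.
3. Measure acetic acid in the five at your next sampling. If it is low and consistent, and their fermentation curves agree, analyse them as five replicates and report the exclusion.

I'd only repeat the lot if others show rods or rising acetic acid. If the juice was meant to be sterile, plate some retained juice and starter on a medium with cycloheximide to suppress the yeast, in case the bacteria came in that way. In unpasteurised juice they are normal residents, held back by lack of oxygen.

Next time, use fresh caps, keep the headspace small once fermentation slows, and check for cracks after tightening, since repeated autoclaving can make caps brittle.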